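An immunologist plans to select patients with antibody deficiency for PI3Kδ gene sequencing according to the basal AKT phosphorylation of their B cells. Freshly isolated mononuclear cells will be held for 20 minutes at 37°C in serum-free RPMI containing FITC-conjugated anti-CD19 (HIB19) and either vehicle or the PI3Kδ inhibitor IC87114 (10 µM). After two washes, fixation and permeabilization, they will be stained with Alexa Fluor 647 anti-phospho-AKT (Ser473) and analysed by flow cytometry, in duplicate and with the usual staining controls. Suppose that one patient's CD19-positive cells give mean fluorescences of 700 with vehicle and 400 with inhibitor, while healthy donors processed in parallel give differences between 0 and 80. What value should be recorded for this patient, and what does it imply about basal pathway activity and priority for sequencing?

If I follow one B cell, it leaves the plasma, passes through isolation, and spends 20 warm minutes without serum while antibody binds its CD19. Serum withdrawal quietens external input, but CD19 recruits PI3Kδ, so I wonder whether the label creates the signal. Strong activation generally needs extensive cross-linking or co-engagement of the antigen receptor, and this cell meets only soluble antibody. Healthy cells meet the same antibody and show at most 80 units of inhibitor-sensitive signal, including their own tonic activity. To explain 300, the patient's cells would have to respond several times more strongly, which would itself suggest an overactive pathway.

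Next the cell goes through two washes while still alive. Phosphatases keep working, and an inhibited cell may begin recovering as the drug leaves. Both effects would tend to shrink the difference, so I would wash promptly, but neither plausibly creates this gap.

I would record 700 minus 400, a difference in mean fluorescence of 300, nearly four times the highest healthy value. I read that as raised basal PI3Kδ-dependent AKT phosphorylation, consistent with activated PI3Kδ syndrome. This patient deserves high priority for sequencing of PIK3CD and PIK3R1, which would establish whether there is a causal variant.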